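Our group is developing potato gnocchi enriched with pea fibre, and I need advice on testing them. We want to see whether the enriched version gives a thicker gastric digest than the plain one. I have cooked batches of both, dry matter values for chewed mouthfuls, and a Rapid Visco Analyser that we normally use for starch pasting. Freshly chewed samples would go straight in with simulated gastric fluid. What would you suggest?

The usual choice would be your smooth pasting cup, but chewed gnocchi are likely to form a sticky mass that circles with the paddle. Breakdown would be delayed, and the reading would poorly represent the digest.

Give that mass a fixed obstacle. Mount three vertical plastic baffles, each 1 × 1 × 50 mm, evenly around the inner wall, leaving roughly 1 mm of clearance. Leave the paddle full size, since cutting it down probably worsens the dragging. Make sure it spins freely and the strips stay attached in warm acid.

Digest both recipes at 12.5% solids and pH 3 with pepsin, using 120 rpm and 37 °C for two hours. Log every second and compare final baselines as relative viscosities. Note when the spikes stop, since these probably reflect pieces catching and indicate which recipe disintegrates sooner.

This arrangement comes from limited experience with cereal foods, so try it on gnocchi first. Look for material riding on the paddle, and wet-sieve the neutralised digest to confirm breakup.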